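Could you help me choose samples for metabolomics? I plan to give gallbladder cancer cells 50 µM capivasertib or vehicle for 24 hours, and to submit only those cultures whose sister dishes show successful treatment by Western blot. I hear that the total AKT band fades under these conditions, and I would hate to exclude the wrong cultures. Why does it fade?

It does fade, while pAKT rises and pS6 drops. The cells might be losing AKT, the antibody might struggle to recognize heavily phosphorylated AKT, or this high dose might hit something else. Insisting on steady AKT can therefore cost you properly treated cultures.

Run about three pilots against vehicle, with viability, to check both AKT signals and set cutoffs. Judge loading by actin. Then begin by submitting cultures whose evenly loaded sister lysates show reduced pS6 and pPRAS40, whether or not their AKT band fades.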